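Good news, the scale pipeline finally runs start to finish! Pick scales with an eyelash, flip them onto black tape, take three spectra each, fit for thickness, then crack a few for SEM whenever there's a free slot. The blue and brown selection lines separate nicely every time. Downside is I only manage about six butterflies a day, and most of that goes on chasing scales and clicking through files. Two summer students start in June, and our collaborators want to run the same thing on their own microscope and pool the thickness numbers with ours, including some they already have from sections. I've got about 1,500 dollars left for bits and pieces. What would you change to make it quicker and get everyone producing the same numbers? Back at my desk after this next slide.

I'd automate the file handling and mount scales in batches, then make thickness fitted from spectra the number everyone shares. Keep the old section values in a separate column, because even careful sections can read roughly 20 to 25 nm thinner than spectral fits, enough to blur or mimic a difference between lines.

- Stop flipping scales individually. Touch the patch with a low-tack strip, then image the lifted scales on it, since they should come away underside up. This favours cover scales, so check scale type and compare with your eyelash method on five butterflies. If ground scales are the target, try a second lift.
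- Use one script to watch a folder, attach the specimen ID, fit each spectrum and flag poor fits. Have both labs use it with the same index, wavelength range and thickness bounds, entering their own objective's aperture.
- Try one central spectrum on each of five to ten scales. Your existing triplicates will show whether repeats add much compared with extra scales.
- Match the optics as closely as you can, ideally with an aperture of 0.3 or less, and take dark and mirror references about every half hour.
- Give each lab a silicon chip with a known oxide thickness of around 300 nm to measure daily, using the appropriate film model.

I'd spend roughly $400 on the chips, $300 on matching mirrors, $300 on forceps, tape, slide boxes and an antistatic gun, and $100 on a barcode reader and foot pedal, keeping the rest for shipping and spares.

Before pooling, have both labs measure the same twenty mounted scales blind, aiming for agreement within about 5 nm. That set also makes a good entry test for the students. Have them swap between mounting and measuring, with both lines mixed and coded in every batch.

Save the SEM slots for ten or so scales with known spectra, spanning your thickness range. The offset between methods may not hold in every lab, so check it there before correcting anything. To bring in the collaborators' old sections, get spectra from those same specimens or calibrate against their own sectioning method, testing the correction on a few scales left out of the fit.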